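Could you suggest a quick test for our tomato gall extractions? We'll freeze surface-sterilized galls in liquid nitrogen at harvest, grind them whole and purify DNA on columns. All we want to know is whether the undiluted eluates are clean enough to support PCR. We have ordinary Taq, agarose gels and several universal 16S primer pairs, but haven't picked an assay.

Decay before extraction would be most people's concern, but immediate freezing deals with it.

Your tubes will hold a little bacterial DNA amid a great deal of related template, and an assay that recognizes both mostly reports the commoner one. Much of your product may therefore come from chloroplasts and mitochondria. In community sequencing, that can hide the bacteria even with discriminating V5–V7 primers. Labs' outcomes are mixed, so that job calls for a pilot on your tissue, then host-matched C3-spacer blockers if needed.

But the harm depends on caring whose gene was copied. You are asking only whether polymerase works in the eluate, and a tomato amplicon demonstrates that as well as a bacterial one.

Use a universal pair such as 515F/806R, without blockers or size selection. Include a positive control and an extraction blank, and run a gel. With the blank clear, a strong band means that the eluate supports PCR.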